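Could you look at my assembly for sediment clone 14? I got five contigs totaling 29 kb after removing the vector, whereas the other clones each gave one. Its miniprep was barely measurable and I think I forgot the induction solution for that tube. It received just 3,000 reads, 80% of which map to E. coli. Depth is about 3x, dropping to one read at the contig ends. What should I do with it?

Reprep clone 14 with induction and sequence it again. You have only about 600 non-host reads, and gaps are expected at 3x. Missed induction would explain both the poor yield and the high E. coli fraction, because the fosmid stays at about one copy per cell.

1. Streak the stock on LB with 12.5 µg/mL chloramphenicol and grow a single colony overnight.
2. Dilute 1:10 into 10 mL of fresh selective medium with induction solution at the recommended strength. Shake hard for five hours at 37 °C, alongside a clone that worked.
3. Miniprep with doubled lysis and neutralization volumes, mixing gently to limit chromosomal carryover. Elute with buffer warmed to about 60 °C.
4. Measure by Qubit and check a digest before submitting. Expect a yield similar to the control's, with distinct bands.
5. Aim for about 100x, or roughly 30,000 fosmid reads of 150 bases. Nanopore sequencing through a service that accepts large plasmids may be quicker for one clone.

If the yield stays low while the control works, the insert may be toxic at high copy. In that case, prep 200 to 500 mL uninduced with a large-construct kit.

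Keep the five contigs for confirming the clone's identity, but don't trust their base calls or treat 29 kb as the insert size.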